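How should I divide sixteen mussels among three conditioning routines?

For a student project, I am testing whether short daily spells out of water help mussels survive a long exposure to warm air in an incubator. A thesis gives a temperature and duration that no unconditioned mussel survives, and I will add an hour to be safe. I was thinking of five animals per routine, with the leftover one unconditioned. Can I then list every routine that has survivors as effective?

No, because unconditioned mussels may survive too, extra hour or not. Suppose three of five conditioned animals lived and your lone control died. Fisher's exact test would give a one-sided p-value of 0.5, which leaves you unable to say whether conditioning helps.

Pick your most promising routine and randomly allocate eight mussels to it and eight to no conditioning. Expose them together, test those two counts against each other, and examine both groups for a preselected sign of injury, such as gill damage.

Eight each will reveal only a dramatic effect. For 80% power at two-sided 5% significance, you want about 16p(1 − p)/d² + 2/d per group, where p averages the two survival rates and d is the difference between them. For 80% against 30%, that means twenty each.

Also find out how many animals lie behind the thesis's statement. If n were tested and all died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n). For a single mussel, that allows anything up to 95%.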